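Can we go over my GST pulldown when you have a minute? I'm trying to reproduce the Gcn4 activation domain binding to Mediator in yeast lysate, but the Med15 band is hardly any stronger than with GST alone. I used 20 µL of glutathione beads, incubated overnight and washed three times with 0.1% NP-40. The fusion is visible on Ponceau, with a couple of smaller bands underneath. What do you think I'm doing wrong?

My best bet is the overnight incubation. Gcn4 binds Med15 through weak, rapidly exchanging contacts, so extra time adds little specific binding while allowing proteolysis and aggregation on both sets of beads. Try one to two hours at 4 °C.

First, compare your two lanes with 2 to 5% input. Strong bands in both mean background is hiding the interaction, while faint bands in both mean you're recovering too little. If Med15 is weak or degraded in the input itself, fix the lysate first.

For background, spin the lysate hard just before use, preclear it on GST beads, and drop to 10 µL of settled resin. Start with 150 mM potassium acetate and your 0.1% NP-40, then try 250 mM if GST stays dirty. Move the beads to a fresh tube for the last wash, because sample buffer also strips protein off the tube walls.

For poor recovery, the likely causes are losses during washing and too little intact bait. Keep the three washes cold and under a minute each, with about 100 mM salt. Use 5 to 10 µg of intact fusion, a matching molar amount of GST, and about 1 mg of lysate in 200 to 300 µL. Densely loaded beads help because Med15 contacts several activation domains at once.

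The smaller bands are probably clipped fusion, which is common with disordered activation domains and tolerable if the full-length band dominates. Compare beads before and after exposure to lysate. If clipping increases, add fresh protease inhibitors and use a pep4 deletion strain if you have one. If the prep is already mostly fragments, remake it with a shorter induction and a quick, cold purification.

Next time, I'd run GST and fusion for one hour at 100, 150 and 250 mM salt, saving the unbound fractions. If none shows enrichment, test your bait against recombinant Med15 activator-binding domains. Binding there points to the lysate, and I'd switch to nuclear extract.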